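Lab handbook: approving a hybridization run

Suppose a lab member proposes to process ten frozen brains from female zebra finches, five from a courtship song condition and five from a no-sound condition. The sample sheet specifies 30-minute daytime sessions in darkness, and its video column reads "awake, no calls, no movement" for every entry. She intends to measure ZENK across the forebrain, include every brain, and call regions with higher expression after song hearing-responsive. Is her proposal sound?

The proposal is sound, and the review takes four steps.

1. Ask whether the stimulus changed behavior. Song can trigger hopping in a dark chamber, and hopping raises ZENK in movement areas that can then pass for auditory ones. That is when listeners and controls need sorting into still birds and movers.

2. Read the video column. Here both conditions have the same record of wakefulness, silence and stillness, so the problem does not arise. No brain needs excluding, and a movement-only group would spend animals for no benefit.

3. Process the two conditions together on coded slides. Shared hybridization batches and exposure times keep technical differences from resembling induction, and coding keeps expectations out of the measurements.

4. Compare the five song birds with the five controls, using one value per bird for each region, because sections from one brain are not independent. A reliable increase can be read as a response to hearing the playback.

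Approve the run as proposed, with all ten brains.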